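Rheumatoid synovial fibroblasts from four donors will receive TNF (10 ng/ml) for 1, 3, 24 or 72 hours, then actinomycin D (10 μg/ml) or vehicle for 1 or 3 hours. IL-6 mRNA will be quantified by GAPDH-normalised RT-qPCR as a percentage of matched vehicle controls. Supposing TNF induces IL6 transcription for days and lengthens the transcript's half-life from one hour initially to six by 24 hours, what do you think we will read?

Actinomycin D intercalates into DNA and blocks RNA polymerase elongation, so existing transcripts decay without replacement. If the vehicle wells stay near steady state, the treated percentage approximates the surviving fraction, halving with each half-life. GAPDH mRNA is long-lived enough to serve as the reference over three hours.

One could ask whether strongly induced IL6 transcription might escape the block and mimic stabilisation. To leave about 70% at three hours with an unchanged one-hour half-life, synthesis would have to continue at roughly two-thirds of its uninhibited rate. At 10 μg/ml, about 8 μM, actinomycin D shuts down nearly all transcription well within the first hour, and because it acts on the template, sustained promoter activation does not overcome it. A leak of a few percent would add only a few points.

The chase should therefore show the stabilisation clearly. After one hour of TNF, expect roughly 50% of vehicle at one hour of actinomycin D and 12 to 13% at three hours, or somewhat less if IL-6 mRNA is still climbing in the vehicle wells. After 24 hours of TNF, expect roughly 89% and 71%. The three-hour TNF group will probably fall between these, and the 72-hour group will resemble the 24-hour group if the six-hour half-life persists. The three-hour chase will give the clearest separation within each donor.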